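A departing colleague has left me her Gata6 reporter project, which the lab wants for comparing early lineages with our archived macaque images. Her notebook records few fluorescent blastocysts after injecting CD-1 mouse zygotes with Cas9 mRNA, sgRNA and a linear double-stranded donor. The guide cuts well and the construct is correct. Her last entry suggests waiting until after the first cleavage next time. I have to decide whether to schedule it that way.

Moving the injection to 45–48 hours after hCG, at the late 2-cell stage, is my first step. Would waiting ever backfire? It would be a poor bet in cynomolgus embryos, where zygotes are the default and delaying toward genome activation tends to lose positives. However, the macaque material in this project is only a set of pictures. Everything under my needle will be mouse, where the delay usually improves knock-in about twofold. I will follow her suggestion, inject both blastomeres and score the blastocysts as usual.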